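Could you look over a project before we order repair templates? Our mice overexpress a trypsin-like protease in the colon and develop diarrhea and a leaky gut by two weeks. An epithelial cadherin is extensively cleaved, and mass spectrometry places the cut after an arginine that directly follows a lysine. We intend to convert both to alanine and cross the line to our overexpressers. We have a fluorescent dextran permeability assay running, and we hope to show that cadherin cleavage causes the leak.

I would keep the lysine. Removing it too may barely improve protection while disabling the cadherin, giving you a leaky gut for a new reason. Experience here is limited to one protein, so the plan includes its own checks.

1. Order a template that converts the mapped arginine to glutamine.

2. Validate homozygotes without the transgene against wild-type, cadherin-null and protease-null mice, using survival, colon histology and dextran leakage. Do this even if abundance, staining and dimerization are perfect. A line resembling the cadherin null cannot answer your question, whereas one resembling the protease null suggests that ordinary cleavage is useful.

3. Run colon from healthy mice, overexpressers and edited overexpressers on one blot. With r as cleaved over intact cadherin, suppression is (r_overexpresser − r_edited)/(r_overexpresser − r_healthy). Revisit the lysine only if suppression is poor.

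4. Test rescue when overexpressers are already ill but the edit alone has caused no lesions.

5. If they stay ill, check cadherin abundance and remove the protease genetically. Recovery with no further fall in cadherin cleavage implicates another action of the enzyme.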